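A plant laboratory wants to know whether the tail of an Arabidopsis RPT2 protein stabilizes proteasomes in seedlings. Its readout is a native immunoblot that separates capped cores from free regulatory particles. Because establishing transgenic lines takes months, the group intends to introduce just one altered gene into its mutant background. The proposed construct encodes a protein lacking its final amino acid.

Band shifts reflect the binding that a mutation actually removes. An HbYX tail docks through three residues, so trimming one may leave useful contacts. Unchanged bands could then mean either an unimportant tail or an incompletely disabled one. Deleting all three eliminates the motif's leftover contacts, making that the construct to build.

In budding yeast, Rpt2 needs this complete deletion to show even modest dissociation by the chaperone Nas6, and sufficient 26S remains. The rule is not established in plants, so check viability and 26S recovery in your earliest lines.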